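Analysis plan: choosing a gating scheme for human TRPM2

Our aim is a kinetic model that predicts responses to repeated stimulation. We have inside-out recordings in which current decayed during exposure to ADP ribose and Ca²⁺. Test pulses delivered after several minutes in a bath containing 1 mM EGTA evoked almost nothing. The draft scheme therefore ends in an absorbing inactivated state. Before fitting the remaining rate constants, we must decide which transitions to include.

We will not fix the return rate at zero from these recordings. The inactivated state appears to hold Ca²⁺ even at the roughly 1 nM left by EGTA, so a reversible step would look absorbing. We will first record matched washes on single patches, using EGTA and then 10 mM CDTA without Mg²⁺ or ADP ribose, which gives calculated low picomolar Ca²⁺. Partial recovery only after CDTA will support an exit rate of k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K that state's apparent dissociation constant. These parameters will remain provisional, and we will not infer recovery at cellular Ca²⁺ levels.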